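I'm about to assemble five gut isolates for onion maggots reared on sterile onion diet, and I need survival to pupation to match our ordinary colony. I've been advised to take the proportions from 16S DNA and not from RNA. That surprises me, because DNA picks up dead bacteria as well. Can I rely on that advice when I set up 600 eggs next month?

Yes. In onion maggots, five gut strains in roughly DNA-based proportions support normal survival. With the same strains in roughly RNA-based proportions, expect about a quarter of normal survival, which is worse than leaving larvae germ-free. The proportions cause the difference, possibly through an excess of the dominant strain or shifts in the minor ones.

Grow your isolates separately, suspend each at 10^7 CFU/mL in PBS, and combine volumes according to their DNA shares. If yours are Providencia, Lampropedia, Lactococcus, Koukoulia and Brucella, 60:15:20:1:4 works. Apply 1 mL for every 100 sterilized eggs.

Labs do not all see the same pattern when comparing DNA with RNA, so confirm the result in your colony by reserving eggs for natural-community and germ-free groups. Score survival and weight, since even a harmful mixture allows normal hatching. If your mixture falls short of the natural group, adjust its ratios or strains, treating survival below the germ-free group as harm. If it matches, make it your standard inoculum.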